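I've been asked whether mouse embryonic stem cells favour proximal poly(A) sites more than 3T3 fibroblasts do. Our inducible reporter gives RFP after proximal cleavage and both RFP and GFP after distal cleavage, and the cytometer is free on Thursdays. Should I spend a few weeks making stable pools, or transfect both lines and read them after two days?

Either way, I'd be asking introduced DNA to speak for the native genes of two cell types. A construct outside the genome can behave much alike in cells whose own genes differ, for reasons nobody has established. I can only suspect that for this pair, but the two-day route could shrink the gap, and I'd report that stem cells are nothing special.

A good pilot wouldn't reassure me. Transient poly(A) reporters can respond properly to site strength and inhibitors while hiding differences between lines that integration recovers. So I'll make the pools with piggyBac, three per line, plus three for a control lacking the proximal site. After about two weeks of selection, I'll induce for 48 hours, subtract each line's control from its median log2(RFP/GFP), and check the direction against endogenous isoform ratios by RT-qPCR.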